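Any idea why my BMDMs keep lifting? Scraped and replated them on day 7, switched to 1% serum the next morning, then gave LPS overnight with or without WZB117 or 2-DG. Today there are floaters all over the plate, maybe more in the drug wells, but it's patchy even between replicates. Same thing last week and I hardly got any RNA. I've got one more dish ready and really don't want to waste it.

My best bet is scraping injury followed too soon by 1% serum. Patchy replicates also suggest rough medium changes, and the drugs may add toxicity because LPS-treated macrophages depend on glycolysis.

- Lift the last dish with cold PBS plus 2 to 5 mM EDTA for 10 to 15 minutes.
- Seed 500,000 viable cells per well in tissue-culture-treated 12-well plates and rest for 24 to 48 hours.
- Keep 10% serum and M-CSF throughout, adding treatments without changing medium.
- Shorten LPS to four to six hours, enough for most cytokine transcripts, then lyse directly without washing.

Pilot a few wells first, photographing each step. Lifting before treatment implicates handling, while drug-only losses call for lower doses. Check today's floaters with trypan blue too, since live ones suggest an attachment problem.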